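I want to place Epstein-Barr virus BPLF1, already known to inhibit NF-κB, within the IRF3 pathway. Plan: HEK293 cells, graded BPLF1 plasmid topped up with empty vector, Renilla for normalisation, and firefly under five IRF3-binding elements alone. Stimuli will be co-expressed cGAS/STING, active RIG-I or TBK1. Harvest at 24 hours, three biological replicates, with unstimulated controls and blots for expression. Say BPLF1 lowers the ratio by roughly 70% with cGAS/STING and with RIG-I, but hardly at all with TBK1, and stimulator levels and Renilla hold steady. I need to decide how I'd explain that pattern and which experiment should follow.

Besides activating IRF3, these stimuli can activate NF-κB, so BPLF1's known activity could conceivably lower the signal. However, the reporter contains only IRF3 elements, without the κB site of the interferon-β promoter. Indirect crosstalk would have to supply most of the output from two stimuli while contributing almost nothing with TBK1, which is unlikely.

The added DNA could compete for expression machinery, and BPLF1's deubiquitinase activity could alter protein turnover. Empty vector balances the DNA load, while steady Renilla, steady stimulator levels and the preserved TBK1 response argue against toxicity or luciferase interference approaching 70%.

Overexpressed TBK1 also activates itself, bypassing normal recruitment. That makes it a useful downstream stimulus, although it leaves effects on endogenous TBK1 activation possible, and a very high dose could hide modest inhibition.

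The pattern is best explained by BPLF1 acting upstream of TBK1 or at its activation, leaving signalling from active TBK1 to IRF3 largely intact. Removal of ubiquitin chains needed for STING and RIG-I/MAVS signalling is the likeliest mechanism. Next, compare wild-type and catalytically inactive BPLF1, measuring reporter output and endogenous phospho-TBK1 and phospho-IRF3, with a submaximal TBK1 dose included. Suppression by wild type alone would justify mapping the ubiquitinated targets.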